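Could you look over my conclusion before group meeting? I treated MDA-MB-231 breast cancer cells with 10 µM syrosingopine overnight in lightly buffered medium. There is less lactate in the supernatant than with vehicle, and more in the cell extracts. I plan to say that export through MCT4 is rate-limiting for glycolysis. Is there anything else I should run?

Check intracellular pH (pHi) first. Drug or spent medium can lower it, and losing 0.1 unit can cost roughly a fifth of flux, mimicking your result.

Choose doses that preserve pHi. At each, wash lactate rapidly from preloaded cells, drug still present. Multiply the initial pHi slope by intrinsic buffering capacity and divide by [H⁺]in[lactate]in to obtain permeability. Your claim needs overnight output slopes to fall proportionally with it.

Labs disagree, so also test lactate tolerance. Build-up can offset partial inhibition in pancreatic lines, whereas breast and osteosarcoma output sometimes stays down, and lactate suppresses mouse T-cell glycolysis.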